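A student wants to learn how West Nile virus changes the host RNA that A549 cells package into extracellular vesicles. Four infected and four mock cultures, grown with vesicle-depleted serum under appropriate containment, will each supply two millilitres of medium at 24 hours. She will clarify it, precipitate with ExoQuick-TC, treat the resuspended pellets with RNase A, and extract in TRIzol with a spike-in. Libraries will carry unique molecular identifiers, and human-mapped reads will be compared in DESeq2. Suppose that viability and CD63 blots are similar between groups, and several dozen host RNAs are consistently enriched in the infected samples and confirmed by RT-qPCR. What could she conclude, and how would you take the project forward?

Suppose we follow one of those enriched RNAs from the cell to the TRIzol. To be counted, it must enter the medium, survive clarification, precipitate and escape RNase A. An RNA inside a vesicle does all of that, but so can others.

By 24 hours, the infected cells should be releasing plenty of West Nile virions. These are enveloped particles about 50 nm across, and ExoQuick will bring them down alongside vesicles. Any host RNA carried within viral particles would be shielded from RNase, and only the infected samples contain that carrier. We do not know how much host RNA they carry, but a little could matter against the scant RNA from two millilitres of medium. The polymer also collects RNA-protein complexes, which can resist RNase without a protease step and whose release may change with infection.

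Mapping to the human genome removes viral reads, but cannot tell us which particle held a human RNA. Similar CD63 suggests comparable recovery of some vesicles without establishing purity. RT-qPCR on the same kind of pellet confirms abundance and inherits the same ambiguity.

Other explanations are weaker. Similar viability argues against wholesale leakage from dying cells, and serum background should be shared between groups. The molecular identifiers and spike-in address amplification and extraction differences.

She can conclude, with reasonable confidence, that infection changes the precipitable, RNase-resistant host RNA in the medium. Calling this vesicle packaging carries a substantial risk of naming the wrong carrier. I would take it forward with two additions. First, we should immunocapture vesicles using CD63 and CD81, then see whether the candidates follow them or the virions, tracking E protein and infectivity in both fractions. Second, we should treat the captured material with proteinase K and then RNase, with and without detergent. Candidates that stay enriched in virion-depleted vesicles and become digestible only with detergent would support her interpretation.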